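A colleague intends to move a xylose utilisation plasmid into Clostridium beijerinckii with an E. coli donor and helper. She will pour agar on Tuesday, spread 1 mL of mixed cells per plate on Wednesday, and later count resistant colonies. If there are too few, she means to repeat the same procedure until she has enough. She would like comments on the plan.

Simple repetition could carry two handicaps forward. With Clostridium ljungdahlii as the recipient in helper-assisted matings, newly poured agar costs transconjugants, and so does spreading the cells in a large volume. The effect is established only for one strain of that species, so she should check it in hers. If yields are poor, she should compare her routine with 100 µL of concentrated mixture on well-dried, anaerobic, two-week-old plates, holding cell numbers and selection constant. I recommend setting plates aside now and letting the transconjugant counts choose her protocol.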